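When does a standard treatment time finish the job? An hour in strong sulfuric acid prepares many cellulose powders for sugar analysis, but some coarse, clumped grades remain partly undissolved, probably because acid seeps in slowly. Glucose comes out low, and the other sugars take an inflated share.

Similarly, a few minutes in Toluidine Blue colours the pectin of leaf hairs detached by vortexing. Gently detached hairs stay mostly pale until stained for about an hour, probably because undamaged cells let dye in slowly. Both measurements can end up reporting how open the sample was.

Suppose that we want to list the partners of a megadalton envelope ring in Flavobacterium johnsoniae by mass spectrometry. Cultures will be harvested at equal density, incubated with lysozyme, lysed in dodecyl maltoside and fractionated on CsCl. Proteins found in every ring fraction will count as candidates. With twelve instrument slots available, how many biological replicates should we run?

Each replicate here relies on a reagent getting into closed material. Whatever it misses is likely to be missed every time, so agreement among repeats won't expose the error. Lysozyme corresponds to the acid or dye, and the intact envelope to the clump or undamaged hair. Undigested wall probably links OmpA-like proteins into particles that band with the ring, and these would enter our list as reproducible partners.

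Longer exposure helps the powders and hairs, but the supported remedy here is to digest the wall after detergent extraction. Settle that before spending slots on replication.

1. Lyse in 1% dodecyl maltoside, clarify, and pellet at 140,000 × g for 40 minutes.
2. Resuspend in detergent buffer with 500 mM NaCl, 5 mM EDTA and 0.5 mg/mL lysozyme, and incubate for 15 minutes at 37 °C.
3. Pellet again, leaving the freed proteins behind, and run the gradient.
4. Analyse one pilot, and revisit digestion if several abundant hits share a peptidoglycan-binding domain.
5. Then start with four independent cultures each of wild type and a ring-subunit deletion mutant.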